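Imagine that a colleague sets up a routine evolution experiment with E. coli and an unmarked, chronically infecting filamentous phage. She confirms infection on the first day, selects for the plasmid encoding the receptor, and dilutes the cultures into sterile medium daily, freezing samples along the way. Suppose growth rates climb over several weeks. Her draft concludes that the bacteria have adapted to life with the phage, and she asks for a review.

The draft needs evidence that the phage stayed. Phages of this kind can be lost from most populations passaged without fresh hosts, even under selection for the receptor plasmid. Rising growth rates cannot settle the matter, as hosts also achieve those alone.

She should revive early, middle and late samples from every population, including any uninfected controls, and spot serial dilutions of their filtrates on the uninfected ancestor. Blank spots call for phage PCR. If titres have held, her transfer routine can stand, although the claim still needs a comparison with uninfected lines.

If titres have declined, she should test whether ancestral phage can infect PCR-negative colonies. If it can, she should return to phage-positive stock and run lines with and without about 1% uninfected ancestor per transfer, with matching controls. That sustains M13 at daily hundredfold dilution, at the price of gene flow and extra horizontal transmission, but needs checking in other setups. Resistant colonies would instead make a selectable phage marker worth considering.

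She should withhold the conclusion until the archive has been tested.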